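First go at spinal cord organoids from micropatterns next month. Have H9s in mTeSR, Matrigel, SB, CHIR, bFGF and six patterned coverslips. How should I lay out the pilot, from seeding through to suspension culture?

Use the pilot to find your seeding density, with three densities on two coverslips each. Treat these numbers as starting points.

1. Coat with about 1:100 Matrigel, unless the supplier specifies otherwise. Rinse well and never let the patterns dry.
2. Harvest H9s as small aggregates at 70 to 80% confluence, counting a dissociated sample. Seed 50,000, 100,000 and 200,000 cells per cm² of well area in mTeSR with 10 µM Y-27632.
3. Rinse gently after about two hours, and remove Y-27632 by the next morning.
4. Induce when most islands are at least half covered but still show bare matrix, usually the day after seeding, because full islands tend to form domes instead of protruding. Switch to N2B27 with 10 µM SB and 3 µM CHIR for three days. Feed and photograph daily, looking for central protrusions around day 3.
5. Fix one coverslip per density on day 3 for SOX2, T and CDX2. Expect SOX2-rich centers with T toward the edge. Domes usually show this too, so choose your density by shape in side views.
6. Lift the remaining colonies once they protrude, pipetting gently with wide-bore tips. Culture in low-attachment plates in N2B27 with 20 ng/mL bFGF for six days, one per well to prevent fusion.
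7. Withdraw bFGF. Dorsal and ventral domains form on their own, so add 100 nM retinoic acid and 500 nM SAG only to push ventral fates. Check SOX1, PAX6 and HOXC9 around day 14.

Order any missing reagents now. If colonies form broad domes, induce earlier or seed fewer cells, and if T is weak throughout, titrate CHIR next.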